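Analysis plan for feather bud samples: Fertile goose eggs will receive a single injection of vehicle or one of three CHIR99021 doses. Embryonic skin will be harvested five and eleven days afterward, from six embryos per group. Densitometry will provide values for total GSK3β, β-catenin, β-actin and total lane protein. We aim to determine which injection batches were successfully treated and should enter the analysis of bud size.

Both harvests lie in the interval when CHIR99021 depresses total GSK3β signal in goose embryo skin, so requiring equality with vehicle could exclude successful injections. Because the depression is temporary, we will not require it either.

GSK3β and β-catenin will each be divided by β-actin, whose stability will be checked against lane protein. Increased β-catenin will be the candidate inclusion criterion, adopted where it separates treated embryos from vehicle variation at that dose and harvest. Unclear cases will be probed for LEF1 and c-Myc. Inclusion will follow these downstream proteins alone, given comparable loading.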